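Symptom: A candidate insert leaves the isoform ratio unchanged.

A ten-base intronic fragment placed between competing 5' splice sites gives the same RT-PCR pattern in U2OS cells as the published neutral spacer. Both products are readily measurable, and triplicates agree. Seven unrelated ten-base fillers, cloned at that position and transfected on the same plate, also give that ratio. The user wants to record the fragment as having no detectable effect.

Accept the negative result. Matching a published spacer is ambiguous when that spacer is the only reference, because an overlooked intronic motif can make it suppress the proximal site. Here it agrees with seven unrelated fillers, which are very unlikely to share the same bias, so the baseline is sound.

Work out distal / (distal + proximal), run the usual t test against the controls, and give the difference with its confidence interval. Record no detectable effect in this reporter and cell line. The fragment's role in its own gene remains a separate question.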